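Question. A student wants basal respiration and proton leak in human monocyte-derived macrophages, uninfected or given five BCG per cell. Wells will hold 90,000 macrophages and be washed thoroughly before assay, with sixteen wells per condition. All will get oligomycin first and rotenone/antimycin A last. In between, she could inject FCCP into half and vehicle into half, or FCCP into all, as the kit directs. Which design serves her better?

Model answer. Oxygen use by the bacteria is the familiar concern, but washing removes free bacilli, and those remaining at this dose consume little beside 90,000 macrophages.

More important is the assumption that a correction obtained at the end of a procedure also held at its beginning. When the procedure itself enlarges the quantity being subtracted, all the corrected values come out too low. When it does so mainly in one group, the error looks like a biological difference.

Her correction is the non-mitochondrial rate after rotenone/antimycin A. In heavily infected macrophages, FCCP followed by these inhibitors can raise that rate, probably by provoking an oxidative burst. She would then overstate how far infection depresses respiration.

The first design is better. With FCCP in every well, the final rate can exceed baseline, leaving negative basal respiration and leak and no valid background to recalculate them with. She should run eight wells per arm for each condition, on one plate and one schedule. Using normalized rates, she should average the minima after rotenone/antimycin A in the vehicle wells, keeping conditions separate because infection can raise this rate even without FCCP. Basal respiration is the last baseline minus that average, and leak is the oligomycin minimum minus the same average. She should confirm that corrected leak lies between zero and basal respiration.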